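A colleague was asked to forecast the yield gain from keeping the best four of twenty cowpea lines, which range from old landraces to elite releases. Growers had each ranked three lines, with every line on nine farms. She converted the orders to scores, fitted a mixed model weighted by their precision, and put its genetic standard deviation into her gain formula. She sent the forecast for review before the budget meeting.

The forecast may be too low. Lines that nearly always win or lose get huge variances and almost no weight, which trims the genetic SD. This matters when genetic SD is around twice residual SD or more, as is plausible here. Plot each score's quasi-variance (its reference-free uncertainty) against the score, looking for exploding tails. Simulate this design with larger true SDs, convert to ranks and rerun both stages. Keep the extreme lines and add farms before forecasting: about 30 per line generally suffice below that ratio, while above it you may need over 100.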